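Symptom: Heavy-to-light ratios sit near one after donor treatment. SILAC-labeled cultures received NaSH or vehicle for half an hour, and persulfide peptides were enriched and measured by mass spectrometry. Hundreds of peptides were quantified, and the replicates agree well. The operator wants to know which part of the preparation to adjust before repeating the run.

The treatment was a short pulse of sulfide salt, which can leave almost every site unchanged even when enrichment works. Before adjusting anything, run vehicle, NaSH, and 200 μM Na₂S₄ side by side for 30 minutes, normalizing to unenriched input. If only the polysulfide shifts most ratios upward, report no detectable induction by NaSH. If neither donor does, examine reagents, enrichment, and normalization. Labs differ: sulfide salts can raise total persulfidation in some cells over 1 to 24 hours, and the discrepancy is unexplained. Check total signal in identically treated cultures too.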